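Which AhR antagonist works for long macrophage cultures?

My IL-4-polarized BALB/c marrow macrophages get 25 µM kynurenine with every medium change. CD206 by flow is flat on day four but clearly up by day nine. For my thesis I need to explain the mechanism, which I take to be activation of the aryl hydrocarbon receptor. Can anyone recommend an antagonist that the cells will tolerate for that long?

Hold off on the antagonist, because that lag suggests your cells are producing the real stimulus, quinolinate. Its proposed route runs through NMDA receptors, Foxo1 loss and PPARγ, which an AhR experiment would overlook.

Set up duplicate plates containing vehicle, kynurenine and 25 µM quinolinate wells. Add UPF648 to one plate to stop kynurenine 3-monooxygenase, and check by LC-MS that quinolinate formation drops. If that plate responds only to quinolinate on day nine, kynurenine needs converting to work. If it still responds to both, revisit AhR or other kynurenine products.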